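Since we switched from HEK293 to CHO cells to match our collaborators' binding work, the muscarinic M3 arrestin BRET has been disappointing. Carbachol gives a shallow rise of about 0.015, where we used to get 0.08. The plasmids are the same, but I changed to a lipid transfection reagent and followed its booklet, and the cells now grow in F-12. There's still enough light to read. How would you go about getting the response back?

I'd start by reoptimising the transfection. The likeliest problem is too little acceptor per donor, because CHO cells often express less than HEK293 and the booklet's conditions aren't tuned for BRET. Having enough light only tells you that the donor is there.

Transfect both lines side by side and measure donor luminescence and directly excited acceptor fluorescence, subtracting untransfected background. In CHO, hold the donor plasmid at the lowest amount that reads reliably and try donor to acceptor ratios of 1:3, 1:10 and 1:20, balancing with empty vector. Try 2, 3 and 4 µl of lipid per µg of DNA if that suits your reagent's range, transfect at 70 to 80% confluence, and compare 24 and 48 hours. If the response climbs with acceptor fluorescence, you have your answer.

Next most likely is that your CHO cells supply less GRK activity, so the receptor recruits arrestin poorly even when well expressed. Add a GRK2 cotransfection arm to the same experiment, at about a tenth to a quarter of the total DNA. A rescue at matched expression points to phosphorylation as the limit. Keep GRK2 constant thereafter and report it, as it can raise apparent potency and efficacy.

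Recruitment may also just be slower, so follow it for 30 minutes at 37°C with 100 µM and 1 mM carbachol, plus an atropine control to confirm that the small rise is real. F-12 is an unlikely culprit, but wash it off and read in HEPES-buffered HBSS.

If the response is still weak, check surface receptor. Your collaborators could do this with labelled N-methylscopolamine on intact cells, and it's worth asking for their CHO stock and transfection protocol anyway. Poor expression would push me towards electroporation or a stable pool. With good expression and no GRK rescue, I'd try a NanoBiT arrestin assay, or keep the arrestin work in HEK293 and repeat a few key compounds in CHO.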